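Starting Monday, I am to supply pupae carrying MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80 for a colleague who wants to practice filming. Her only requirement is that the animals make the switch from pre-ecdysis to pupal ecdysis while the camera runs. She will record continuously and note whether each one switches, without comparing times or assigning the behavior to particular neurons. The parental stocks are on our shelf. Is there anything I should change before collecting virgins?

I know of one reason to be wary of this driver and repressor together. In wandering third-instar larvae, some MIP-Gal4-driven EGFP remains in the CCAP neurons of abdominal neuromeres 1–4 despite CCAP-Gal80. Those cells are critical for ecdysis, and for any claim that MIP-Gal4 was off in them, I would pick Burs-Gal80 or Pburs-Gal80 and stain at the stage being scored.

She is making no such claim. All she needs is for the switch to happen, and animals carrying MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80 do switch. That holds whatever the explanation for the larval EGFP may be. Their success wouldn't prove that suppression is complete, but nothing in her practice session rests on that, so a new stock would buy her nothing.

The one practical detail to pass along is that this genotype switches early. Continuous recording will catch it, provided she has the camera going before pre-ecdysis begins. I'll keep CCAP-Gal80 and set up the cross from the stocks we have.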